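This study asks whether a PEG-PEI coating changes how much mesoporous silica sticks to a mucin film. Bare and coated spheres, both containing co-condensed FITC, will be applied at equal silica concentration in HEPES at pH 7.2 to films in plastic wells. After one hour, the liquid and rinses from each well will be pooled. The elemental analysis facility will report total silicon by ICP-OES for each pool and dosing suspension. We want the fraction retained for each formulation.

**Choice of analysis.** Retention will be calculated by ordinary mass balance. Comparisons of these materials need extra care when amounts come from fluorescein emission, because adsorbed PEG-PEI can make the same mass of silica much dimmer. Here the amounts come from silicon, whose measurement does not depend on the dye's brightness. One silicon calibration will serve both formulations, and no brightness correction is needed.

**Procedure**

1. Record the volume applied to each well and the volume of its pooled liquid and rinses. Rinse every well in the same way, and mix each pool before sampling so that settled particles are included.
2. Include films given buffer alone as blanks, and wells without mucin to show how much each formulation sticks to plastic. Store all samples in plastic tubes.
3. Have the facility follow its usual total silicon procedure, including its recovery checks. Dilute and repeat any sample above the calibration range.
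4. Subtract the appropriate blank from each concentration. Multiply by the corresponding volume and any dilution factor to obtain the silicon applied and the silicon recovered.
5. For each well, calculate fraction retained = (silicon applied − silicon recovered)/silicon applied. There is no need to convert silicon to silica, since the conversion factor cancels.
6. Average replicate wells within each independent run. Calculate the coated minus bare difference for each run, then report the mean difference with its 95% confidence interval.

**Interpretation.** Less silicon in the pool, relative to the dose, will be read as more material retained in the well. Results from wells without mucin will be shown alongside, so that readers can judge whether binding to plastic could account for a difference. If the confidence interval includes zero, we will report that the direction of the coating's effect remains unresolved.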